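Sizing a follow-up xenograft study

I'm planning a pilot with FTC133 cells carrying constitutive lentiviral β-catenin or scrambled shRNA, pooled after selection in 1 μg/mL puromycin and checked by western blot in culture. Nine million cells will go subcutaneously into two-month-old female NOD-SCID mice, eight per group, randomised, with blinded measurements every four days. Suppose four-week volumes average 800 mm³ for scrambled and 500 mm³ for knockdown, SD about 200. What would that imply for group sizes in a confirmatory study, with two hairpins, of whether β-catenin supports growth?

A difference of 300 mm³ with an SD of 200 is a standardised effect of 1.5, and a reduction in volume of about 38%. With eight mice per group, the standard error of the difference is 100 mm³, giving a 95% confidence interval of roughly 85 to 515 mm³.

Knockdown could fade over four weeks without puromycin, as hairpins are silenced or poorly depleted cells take over. However, that would pull the knockdown tumours towards the controls, so it would not create this difference. Any fading is also already included in the pilot's mean and SD, and a confirmatory study using the same kind of pools for the same duration should experience much the same. It therefore calls for no adjustment to the numbers.

For two hairpins, each compared with a shared scrambled group at a two-sided α of 0.025, the approximate requirements per comparison are as follows.

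| True difference | Mice per group, 80% power | Mice per group, 90% power |
|---|---|---|
| 300 mm³ | 10 | 13 |
| 250 mm³ | 14 | 17 |
| 200 mm³ | 21 | 26 |

Taking the pilot at face value gives 10 to 13 per group. Its estimate is imprecise, though, and the second hairpin may be less effective, so it is sensible to plan for a somewhat smaller difference. You will also want both hairpins to succeed, which favours 90% power for each and gives a little over 80% for the pair. Keep the randomisation and blinding, and specify four-week volume as the primary endpoint.

I would use about 17 evaluable mice per group, or 51 across scrambled and the two hairpins, which gives about 90% power per hairpin to detect a 250 mm³ reduction. Add one or two per group if you expect losses.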